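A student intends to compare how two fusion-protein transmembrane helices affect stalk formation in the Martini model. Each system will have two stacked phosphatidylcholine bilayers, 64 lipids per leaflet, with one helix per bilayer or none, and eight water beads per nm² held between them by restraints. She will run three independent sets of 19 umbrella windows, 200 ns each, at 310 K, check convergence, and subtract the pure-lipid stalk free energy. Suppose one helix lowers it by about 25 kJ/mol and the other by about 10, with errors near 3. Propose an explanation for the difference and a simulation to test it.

Consider what a lipid beside the helix experiences. To enter a stalk, it must tilt, splay its tails and reach across the water. A helix that already disturbs its packing pays part of that cost in advance.

The water gap also affects that cost, so I would ask whether it could create the difference. Eight beads per nm² make a layer roughly 1 nm thick, and the restraints maintain it throughout each window. Both helices face the same gap and add similar areas, only a few percent of a roughly 40 nm² patch. Hydration could scale their effects, but such a small mismatch is unlikely to produce 15 kJ/mol, against a combined error of about 4. The subtracted pure-lipid value cancels exactly in that comparison.

My leading explanation is that the stronger helix has a shorter effective hydrophobic span. It thins and disorders the surrounding bilayer, and the stalk accommodates those strained lipids more cheaply than a flat membrane does.

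To test this, she could lengthen the stronger helix's core by about four hydrophobic residues and shorten the weaker one's by the same amount, keeping the flanking residues, hydration and umbrella protocol fixed. She should also measure local thickness and tail order in the flat bilayers. The hypothesis predicts that lengthening reduces the 25 kJ/mol benefit and shortening increases the 10 kJ/mol benefit, in step with the disorder. If the difference persists at matched spans, sequence-specific lipid contacts become the better explanation.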